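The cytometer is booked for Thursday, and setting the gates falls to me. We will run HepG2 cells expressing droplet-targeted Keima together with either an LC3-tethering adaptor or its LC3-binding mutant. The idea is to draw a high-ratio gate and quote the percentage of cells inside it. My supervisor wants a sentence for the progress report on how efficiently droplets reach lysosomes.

The cytometer can't see where a droplet sits. That matters because tethering in HepG2 cells reduces the acidity signal from lysosomes and makes them export triglyceride by exocytosis. Strong induction should still stand out, but a modest shift could reflect poor detection, less delivery or lost cargo.

I'll put sister cultures of both groups on a microscope, live, with Keima, tagged LAMP1 and a neutral lipid stain. I'll try a droplet cutoff at the 99th percentile of neutralized cells' acid-to-neutral ratios, then see what proportion of fully enclosed droplets clears it. If many don't, an enclosure count is my first candidate for measuring delivery. I'll also measure triglyceride in the cells and their medium.

Supposing the gate fills, I can safely write, "Tethering increased the proportion of cells with acidified droplet reporter, a readout that probably understates delivery." Calling that percentage delivery efficiency would go too far. So would asserting that raised lysosomal pH hid a particular amount. I'll label the gate "acidified" and hold the efficiency claim until the imaging and export measurements are in.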